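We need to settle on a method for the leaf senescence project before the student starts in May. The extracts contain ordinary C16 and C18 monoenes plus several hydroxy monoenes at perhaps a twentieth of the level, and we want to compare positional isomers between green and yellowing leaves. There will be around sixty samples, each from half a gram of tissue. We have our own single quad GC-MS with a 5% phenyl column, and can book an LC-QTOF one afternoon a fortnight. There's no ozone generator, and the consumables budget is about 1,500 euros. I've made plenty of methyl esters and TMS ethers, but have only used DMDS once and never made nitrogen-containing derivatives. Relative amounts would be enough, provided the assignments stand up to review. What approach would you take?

I'd separate the two classes on silica and use your own GC-MS, with DMDS for ordinary monoenes and TMS ethers for hydroxy monoenes. That should fit your budget.

Quench leaves in hot isopropanol containing 0.01% BHT, add 17:0 lipid and ricinoleate internal standards, and extract. Reduce hydroperoxides with triphenylphosphine, reporting them together with the alcohols. Transesterify with 0.5 M sodium methoxide (50 °C, 15 minutes), since acid damages allylic alcohols. Free acids need separate methylation. Elute ordinary esters from 500 mg silica with 95:5 hexane and ether, then hydroxy esters with 1:1.

Treat the first fraction with 100 µL DMDS and 20 µL of 6% iodine in ether overnight at 40 °C. If linolenate products interfere, isolate the monoenes on silver ion cartridges first. Concentrate and silylate the hydroxy fraction, then compare diagnostic ion ratios by SIM.

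For reviewers, confirm assignments on pooled green and yellow extracts using full scans, available standards and hydrogenation. TMS spectra generally identify allylic isomers, while nonallylic ones need DMDS too. Hydrogenation also converts hydroxy dienes and trienes into the same products, so remove those first. Keep the QTOF for checking formulas.

Have the student pilot six samples, then randomize batches, each with a blank and pooled control. Record leaf area or dry weight, because yellowing changes water content.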